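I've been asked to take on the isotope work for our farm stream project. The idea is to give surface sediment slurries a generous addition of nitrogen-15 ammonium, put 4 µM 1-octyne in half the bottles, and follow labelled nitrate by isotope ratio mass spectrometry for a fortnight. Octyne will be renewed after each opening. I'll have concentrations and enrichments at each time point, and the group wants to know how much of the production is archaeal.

The label will tell me where the nitrogen came from, but it looks the same whichever organism oxidizes it. So the whole assignment rests on octyne stopping the bacteria, and in two-week, ammonium-fed slurries of shallow farm stream sediment it doesn't. Bacterial amoA multiplies and plenty of nitrate forms, renewal or no renewal. Calling all that product archaeal would give me a very precise overestimate.

What would the ratio of octyne to control rates tell me? With no growth and unharmed archaea, it equals a + f(1 − a), for archaeal share a and surviving fraction of bacterial activity f. I have two unknowns, so I get only a ceiling on a.

The main addition I need is therefore DNA. I'll save pellets on day 0 and day 14 and run qPCR for bacterial and archaeal amoA, then compare the bacterial increase with and without octyne. I won't take an archaeal increase as proof of nitrification, since archaea in these sediments increase even under acetylene.

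Each sediment and depth needs four treatments. Three get labelled ammonium, with no inhibitor, 4 µM octyne or 6 µM acetylene, and the fourth gets no ammonium. I'll include any accumulated nitrite with the nitrate and measure the total pools as well as their enrichment. Ammonium drawdown won't do for rates, as it can show as little as about a third of the nitrification.

Then I'll sort the sediments by what the bacteria did. Any with no bacterial growth in either the control or octyne bottles will need more time. Any with growth only in the control can have the ordinary subtraction, with comammox left unassigned. For those with growth and nitrate under octyne, which is what I expect, I'll try a range of doses as an unproven first remedy, and the isotope rates will go to the group as "octyne-resistant nitrification."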